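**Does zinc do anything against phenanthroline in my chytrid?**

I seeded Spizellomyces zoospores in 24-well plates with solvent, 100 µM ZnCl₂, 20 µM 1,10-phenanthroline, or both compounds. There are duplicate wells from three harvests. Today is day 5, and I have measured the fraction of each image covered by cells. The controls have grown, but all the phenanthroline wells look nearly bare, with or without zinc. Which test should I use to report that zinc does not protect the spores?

**Best answer:** Keep those plates, because you cannot conclude that yet. Zinc may keep spores alive without letting them grow, and a stalled spore covers about as little area as a dead one.

Save today's images, then replace the liquid in every well with 1 mL of medium containing no chelator or added metal. Treat the chelator-only wells identically, since they might recover unaided. Check that the spores are still there, and gently spin down and return any floaters. On day 9, image with the same settings, confirming that new area consists of sporangia and not precipitate.

For each day, protection is the combined wells' area fraction minus the chelator-only fraction. Test it with a beta mixed model (metal × chelator × time, with random effects for wells within harvests), correcting for multiple comparisons.

An advantage appearing only on day 9 means zinc preserved the ability to recover. If both groups regrow equally, try more chelator, and if neither does, try less. Evidence for delayed protection is thin and species may differ, so let your plates decide.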